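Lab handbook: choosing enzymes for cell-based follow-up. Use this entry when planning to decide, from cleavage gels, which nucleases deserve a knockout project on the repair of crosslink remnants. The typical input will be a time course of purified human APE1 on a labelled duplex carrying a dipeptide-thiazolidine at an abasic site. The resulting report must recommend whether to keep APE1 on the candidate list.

1. Obtain data at 30°C both in 10 mM MgCl2 at pH 7.5 and in 0.1 mM MgCl2 at pH 6.8, allowing for stray EDTA. The first buffer alone would wrongly mark APE1 as unable to cut, largely through its high magnesium.
2. Find the saturating enzyme concentration at low magnesium, then sample for 5–40 minutes. Incision is slow, and surplus enzyme cannot replace time.
3. Quantify the adduct band, since abasic contaminant yields the same 5′-labelled product. Include abasic, lesion-free, enzyme-free and APE1 plus 10 mM EDTA controls.
4. Repeat with a 3′ label. A peptide-bearing fragment lagging behind the abasic product separates real incision from abasic cleavage and exonuclease activity.
5. Match the wording to the result. With that fragment in hand, you can safely write, "Purified APE1 incises this adduct slowly at low magnesium." Writing "APE1 repairs crosslinks in cells" would overreach.
6. If incision is confirmed, keep APE1 on the list, and measure its cleavage at physiological magnesium before committing to knockouts.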